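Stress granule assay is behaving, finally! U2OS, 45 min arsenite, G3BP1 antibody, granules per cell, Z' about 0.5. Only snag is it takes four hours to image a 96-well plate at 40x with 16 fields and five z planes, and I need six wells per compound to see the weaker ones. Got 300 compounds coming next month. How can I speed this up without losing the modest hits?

I'd switch to 20x, four fields and one plane. That covers the same area with 4 images per channel instead of 80, and arsenite granules in U2OS are usually large enough. Expect roughly 20 to 40 minutes per plate, depending on autofocus and stage overhead.

Then work on needing fewer wells:

- Try measuring the fraction of cytoplasmic G3BP1 intensity in granules. Counts can miss compounds that make granules smaller or fainter.
- Titrate arsenite, say 50 to 500 µM, and choose about 70 to 80% of the maximal response, provided Z' holds. Saturating stress can hide modest inhibitors.
- Screen in duplicate on separate plates, then retest the top 15% with six wells. With 80 compounds and 16 controls per plate, the first pass takes eight plates.

Before committing, reanalyse an existing plate using one plane and subsets of fields. If variability barely rises with fewer fields, the noise is mostly between wells, so concentrate on seeding, edge effects and matching arsenite and fixation timing.

Next, reimage your weak compounds at 20x and check how often two of the six wells would have made the retest list. If they slip through, use triplicates and a looser cutoff. If resolution is the problem, keep 40x with six to eight fields and one plane. Record cell counts throughout to flag toxic compounds.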